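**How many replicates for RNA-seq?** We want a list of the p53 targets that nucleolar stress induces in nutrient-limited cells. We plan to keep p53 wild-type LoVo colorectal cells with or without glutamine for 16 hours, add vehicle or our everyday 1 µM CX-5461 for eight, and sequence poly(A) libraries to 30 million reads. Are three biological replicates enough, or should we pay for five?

**Best answer**

That depends on having an effect to replicate, and you are carrying one customary dose into a different cell state. Thresholds vary, and a perfectly capable system yields next to nothing below its own. Embryonic neurons show this on stripes of guidance protein: one population seems indifferent to a coating that repels another, but accumulates on stripes five times stronger.

Your deprived cells could look just as indifferent. You would get an almost empty list and conclude that nucleolar stress cannot activate p53 targets without glutamine, when you had never caused the stress. Five replicates would only make the mistake more convincing.

In glutamine-deprived colorectal cells, 1 µM CX-5461 can fail even to reduce pre-rRNA, leaving p53 flat. Nobody knows why, but about 10 µM can recover both responses. Before ordering libraries, pilot vehicle, 1, 3 and 10 µM in both media. Blot for p53 and run RT-qPCR on the pre-rRNA 5′ external transcribed spacer, normalising within each medium. Include γH2AX and uL5/uL18 knockdown, because the drug can also raise p53 through DNA damage. Then take the lowest dose that changes both readouts without glutamine, and estimate replicate numbers from the variability of a few p53 targets at that dose.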